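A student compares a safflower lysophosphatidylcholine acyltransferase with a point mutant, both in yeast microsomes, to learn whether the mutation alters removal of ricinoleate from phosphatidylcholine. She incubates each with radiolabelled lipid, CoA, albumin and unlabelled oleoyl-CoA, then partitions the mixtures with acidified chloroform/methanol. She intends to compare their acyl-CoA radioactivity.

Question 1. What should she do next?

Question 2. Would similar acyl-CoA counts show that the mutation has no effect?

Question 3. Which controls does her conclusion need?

Answer 1. She must count the free ricinoleic acid in the chloroform layer, after separating it from the remaining lipid by thin-layer chromatography. She should also count acyl-CoA in the washed aqueous layer and albumin precipitate. For each enzyme, she adds the two values, subtracts the corresponding empty-vector sum and divides by specific radioactivity.

Answer 2. They would not. The host's thioesterases break down ricinoleoyl-CoA some five times more quickly than oleoyl-CoA. Albumin offers the hydroxy ester little shelter, and the unlabelled ester does not save it. An active enzyme and a badly impaired one can thus both leave mere traces of ricinoleoyl-CoA, while differing greatly in the free acid they generate.

Answer 3. Besides empty-vector membranes, she needs reactions with more dithionitrobenzoic acid than there are free thiols. This removes CoA, so it should almost eliminate release through a CoA ester while leaving phospholipase action. A tube without added CoA cannot settle the matter, because hydrolysis of the unlabelled oleoyl-CoA supplies more.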